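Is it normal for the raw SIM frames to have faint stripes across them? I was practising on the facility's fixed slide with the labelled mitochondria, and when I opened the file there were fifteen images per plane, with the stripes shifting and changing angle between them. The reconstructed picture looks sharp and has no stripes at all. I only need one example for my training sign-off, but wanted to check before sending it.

Yes, that's exactly how raw SIM frames should look. The microscope illuminates the sample with fine stripes at three angles, with five shifts per angle, giving your fifteen images per plane. The software uses these to recover the extra detail and removes the pattern in the process, so a sharp, stripe-free reconstruction is the result you want.

Go ahead and send it, ideally with a scale bar. Keep the raw file too, in case your trainer wants to see it.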